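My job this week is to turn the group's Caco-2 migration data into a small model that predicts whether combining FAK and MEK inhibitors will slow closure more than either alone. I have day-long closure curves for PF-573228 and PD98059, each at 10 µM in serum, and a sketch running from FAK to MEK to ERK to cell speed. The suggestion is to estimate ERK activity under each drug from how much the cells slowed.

I cannot get ERK activity from speed, because I could get the sign wrong. PF-573228 can slow Caco-2 cells and reduce FAK phosphorylation while phospho-ERK rises within the hour and reaches roughly twice control by 24 hours. Elsewhere the evidence is mixed: slower closure can come with lower phospho-ERK, and some cells show no ERK change. Our combination prediction therefore needs measurements from our own cultures.

I will request lysates at 1 and 24 hours for each drug and matched vehicle, blotted for phosphorylated and total ERK and FAK. My inputs will be treated phospho/total divided by vehicle phospho/total, with two-sided intervals and no ceiling at one. FAK inhibition will come from pY397.

The MEK arm needs the same care. PD98059 can suppress ERK early, then allow an overshoot and raise FAK phosphorylation. If I see that reversal, I will ask for intermediate samples and fit closure interval by interval.

I will not build in a feedback loop as established fact. A rise first needs checking across doses and with FAK knockdown, since it could be off target.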